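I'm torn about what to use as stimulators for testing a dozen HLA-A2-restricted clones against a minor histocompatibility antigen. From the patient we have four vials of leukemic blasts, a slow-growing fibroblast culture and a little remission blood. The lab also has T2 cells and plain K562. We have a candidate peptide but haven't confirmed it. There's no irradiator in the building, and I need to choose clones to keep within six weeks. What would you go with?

I'd screen with PHA blasts grown from the remission blood and save the leukemia for confirming the best clones. Use overnight IFN-gamma release, which needs no irradiation. First check that the blood predates any transplant, since afterward it will be largely donor-derived. If it doesn't, screen on one vial of leukemic blasts instead.

1. This week, stimulate the blood mononuclear cells with 1 to 2 µg/mL PHA, expand in 50 to 100 U/mL IL-2 for 10 to 14 days, and freeze aliquots. Do the same with donor cells, or an antigen-negative A2-positive substitute, as your negative control.
2. Meanwhile, test all twelve clones on T2 cells pulsed with 1 µM candidate or irrelevant peptide, and titrate responders down to 1 pM. Don't discard nonresponders, because the candidate may be wrong.
3. In week three, combine 10,000 rested clone cells with 30,000 washed patient or donor PHA blasts in duplicate, and run an IFN-gamma ELISA. Include stimulators alone and an A2-blocking condition with BB7.2. Plain K562 lacks A2, so it serves only as a control for NK-like activity.
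4. In week four, thaw one leukemia vial and test the shortlist, plus the negatives if cells allow, since PHA blasts can miss myeloid-restricted antigens. Check viability and A2 expression.
5. In week five, test finalists on fibroblasts, both untreated and given 100 to 200 U/mL IFN-gamma for two to three days, then washed. Start expanding them now.

Keep clones that recognize the leukemia and spare donor cells. For therapy, favor those that also spare fibroblasts, as recognition suggests a risk of graft-versus-host disease.

A patient EBV line is the better long-term stimulator, so start one if blood allows, but its four to six weeks are too tight to rely on. If you need arrested feeders, use mitomycin C at 25 to 50 µg/mL for 30 minutes at 37°C and wash three times. Freeze every clone before you start.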